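Can a binding test miss something that is right in front of it? Amyloid fibrils formed alongside an amphipol polymer can be plentiful under the electron microscope while barely lighting up their usual dye. The polymer may be blocking the dye's way in.

An antibody against a protein's uncut precursor can also leave vesicles unstained, although they contain the protein and no cut form is detectable. A fold or partner possibly hides its site. Each probe reports only what it can reach.

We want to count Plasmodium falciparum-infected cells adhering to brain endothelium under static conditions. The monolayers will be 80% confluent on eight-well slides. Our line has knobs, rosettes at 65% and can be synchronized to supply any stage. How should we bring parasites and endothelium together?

These cells acquire a coat as they mature, and coated targets tend to be undercounted. Endothelium is our probe, the adhesin PfEMP1 is its target, and the rosette's uninfected red cells probably stand between them. An hour with trophozoites could give a false negative.

The parallels cannot supply the remedy. In this system, purified mature cells stick to one another, so contact must come early. Add 500 µL of unpurified rings per well, at 5% parasitemia and 1% hematocrit, and culture overnight until pigment appears. Attachment is fragile, so let unbound cells drop from the inverted slide in warm, bicarbonate-free RPMI for 30 minutes. Not every laboratory sees a gain, so include an identically washed trophozoite start in your pilot.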